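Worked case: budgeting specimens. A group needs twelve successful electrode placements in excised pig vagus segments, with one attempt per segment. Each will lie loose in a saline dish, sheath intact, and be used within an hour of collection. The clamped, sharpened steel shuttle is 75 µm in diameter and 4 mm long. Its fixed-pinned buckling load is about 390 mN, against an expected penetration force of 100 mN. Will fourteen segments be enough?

Deterioration in storage usually dominates such planning, but these segments will be used fresh.

Allowing only two spares assumes that entry is nearly certain, and that confidence rests on an unsecured cylinder holding the end of a slender rod in place. Where such support comes and goes, the rod is strong on one attempt and weak on the next. A calculation for the favourable contact says little about the success rate.

If the segment rolls or the point skids, this shuttle may carry just 48 mN. On spinal ganglia, comparable pinned margins leave a substantial share of attempts buckling, probably through those movements. The rate for pig vagus is unknown, but fourteen segments could well be too few, and the successes might favour the easiest sheaths.

The shuttle should therefore be settled before the specimen count. On a curved, mobile, tough-sheathed target, require it to pass with a free tip, K = 2, and treat the safety margin as additional. Since a wire's stiffness rises with the fourth power of its diameter, about 90 µm carries 100 mN, and about 110 µm carries more than twice that. Remeasure the penetration force with the thicker wire and repeat the calculation. Then film repeated insertions into spare fresh segments, mounted as planned, and base the order on that success rate.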